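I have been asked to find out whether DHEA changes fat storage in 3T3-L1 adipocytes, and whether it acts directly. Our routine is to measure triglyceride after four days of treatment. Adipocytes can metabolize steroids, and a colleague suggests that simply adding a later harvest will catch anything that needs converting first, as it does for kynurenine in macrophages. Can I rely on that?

With only day 4, I could mistake a slow effect for none. Waiting reveals kynurenine's activity in mouse macrophages, but for DHEA it is just a reasonable bet, and it cannot establish direct action. I'll measure androstenedione formation to choose the later harvest. I'll compare vehicle, DHEA and equimolar androstenedione, with and without the 3β-HSD inhibitor trilostane, checking viability and that conversion drops. If DHEA alone loses activity, it needs conversion. If it stays active, other steroid routes still need checking. I'm scheduling both harvests with the inhibitor included.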